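Seeing citrus psyllids survive a droplet of oily insecticide in ethanol, a hurried reader would mark the compound inactive. The same dose can kill when it contains 0.01% of the surfactant Tween-80, probably through better wetting and uptake at the waxy cuticle. A test of any externally applied agent is also a test of its delivery.

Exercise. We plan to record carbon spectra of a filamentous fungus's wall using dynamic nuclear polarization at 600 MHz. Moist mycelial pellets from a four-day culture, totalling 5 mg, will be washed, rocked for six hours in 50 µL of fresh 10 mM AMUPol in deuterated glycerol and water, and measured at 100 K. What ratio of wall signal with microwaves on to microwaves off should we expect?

Solution. The active ingredient is merely placed against a tightly packed, partly water-repellent surface. Such surfaces can keep even a well-dissolved substance from its site of action. Read the radical AMUPol for the insecticide and the wall for the cuticle, and you should predict a low ratio that might be blamed on bad radical.

How low must be learned from mycelium itself, as must the cure, which here is mechanical. Expect a ratio possibly as low as 1, with no benefit from longer rocking. Grinding in the radical solution raises it to about 30, probably by improving access, although other species may differ from the one behind these figures. Replace the six hours of rocking with 10–15 minutes of thorough work with a mortar and pestle, in the same 50 µL. Then pack about 3 mg and measure the ratio on the wall's 99–105 ppm peaks.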